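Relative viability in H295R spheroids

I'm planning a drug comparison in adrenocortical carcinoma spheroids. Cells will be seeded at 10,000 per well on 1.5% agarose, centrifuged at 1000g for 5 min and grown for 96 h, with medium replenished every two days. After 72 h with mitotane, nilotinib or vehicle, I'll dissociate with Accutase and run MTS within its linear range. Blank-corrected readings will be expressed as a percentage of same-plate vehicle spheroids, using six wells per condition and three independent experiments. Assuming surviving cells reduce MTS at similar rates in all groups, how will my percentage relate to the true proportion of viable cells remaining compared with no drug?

If your percentage turned out wrong despite good blanks and consistent vehicle wells, I would look first at dissociation, because the assay only sees the cells that come through it. Drug-treated spheroids might loosen and shed living cells during medium removal, or compact vehicle spheroids might remain as clumps that reduce MTS less efficiently. To turn a true 50% into 40%, though, you would need to lose a fifth of the treated survivors relative to controls. Accutase is gentle, and with complete dispersal and the whole well collected, I would expect a smaller bias than that. A glance under the microscope for remaining clumps is a sufficient precaution.

I would next consider whether cells were already dead before dosing. Five minutes at 1000g is a usual way to start spheroids and is unlikely to do much harm. An aggregate of 10,000 cells will be roughly several hundred micrometres across, so it may develop a hypoxic or partly dead centre despite feeding. However, the vehicle spheroids share that history, and dead cells contribute essentially no signal to either group. If a tenth had died beforehand in every well, a drug that halved the viable number would still read 50%. To mimic a drug effect, the earlier damage would have to differ systematically between wells assigned to drug and vehicle, and nothing in your plan suggests that.

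Given similar MTS reduction per surviving cell and readings in the linear range, your percentage should approximately equal the true number of viable cells relative to no drug. A reading of 40% means about 40% as many viable cells as in vehicle spheroids at 72 hours. Since the controls can keep growing, that shortfall includes both killing and slowed proliferation, so report it as viability relative to vehicle.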